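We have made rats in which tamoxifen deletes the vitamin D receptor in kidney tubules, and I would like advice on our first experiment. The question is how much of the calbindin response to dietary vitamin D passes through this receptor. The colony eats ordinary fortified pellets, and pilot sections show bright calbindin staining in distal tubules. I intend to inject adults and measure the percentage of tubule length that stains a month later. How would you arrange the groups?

The usual approach is to inject normally fed animals and wait, but their diet has already induced the target. Expression established before deletion can persist for weeks, making a necessary receptor look dispensable.

Arrange for induction to begin after the receptor is gone:

1. Rear both genotypes without dietary vitamin D or UVB exposure. Body stores may require starting with the dams. Agree on mineral support with your veterinarian, and monitor growth and blood calcium, which can itself affect calbindin.
2. Give knockouts and Cre-negative littermates tamoxifen while they are depleted, and verify deletion.
3. Restore vitamin D to half of each genotype, which brings back the control signal. Leave the rest depleted.
4. Collect everyone at the same age and score strong and weak tubule staining separately.
5. Subtract depleted from refed values within each genotype. Dependence is 1 − (knockout increase / control increase).

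This design is unproven for your system. First check in controls that withdrawal lowers calbindin and refeeding restores normal levels, and set your timing accordingly. The answer will concern induction, which may differ from maintenance.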